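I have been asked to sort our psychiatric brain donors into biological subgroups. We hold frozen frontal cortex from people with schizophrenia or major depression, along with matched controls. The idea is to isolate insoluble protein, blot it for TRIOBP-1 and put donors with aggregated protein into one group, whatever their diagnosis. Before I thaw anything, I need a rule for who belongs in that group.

The usual route is to rank pellets washed in 1% NP-40, 0.2% sarkosyl and 1.5 M NaCl, but that could turn my groups upside down. TRIOBP-1 binds actin, and those washes are mild enough to leave actin in rodent brain pellets. In some human cortex samples, patients have roughly half the control TRIOBP-1 signal in mild pellets, yet show a band far more often in stringent ones.

So I need the harsher series: 1.6 M sucrose with 0.5% Triton, 16 hours in 1 M NaCl with DNase I, another salt wash and two 0.5% sarkosyl washes. Everything stays cold, with 45-minute spins at 130,000 × g.

First I will blot input and pellet from rodent brain containing aggregated DISC1. Actin must disappear while DISC1 stays. A donor's TRIOBP-1 band is then likely to be aggregate. Some aggregates are only partly recovered, so I will label blank lanes "not detected".

I will define the subgroup by the presence of a stringent-pellet band, scored with the diagnoses hidden.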